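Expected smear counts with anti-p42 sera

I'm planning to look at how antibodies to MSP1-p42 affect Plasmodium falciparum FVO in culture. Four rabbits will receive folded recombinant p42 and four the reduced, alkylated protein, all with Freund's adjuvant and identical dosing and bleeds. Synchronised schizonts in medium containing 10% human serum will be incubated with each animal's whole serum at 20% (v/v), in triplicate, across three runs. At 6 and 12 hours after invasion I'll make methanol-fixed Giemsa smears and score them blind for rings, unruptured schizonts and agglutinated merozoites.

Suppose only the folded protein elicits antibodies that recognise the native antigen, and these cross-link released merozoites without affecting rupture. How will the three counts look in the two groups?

The straightforward expectation is that sera against folded p42 will trap merozoites in clumps as they emerge, leaving fewer to invade, while sera against reduced, alkylated p42 will allow normal invasion.

Whole rabbit serum at 20% could have effects of its own, since complement, natural antibodies or other components might affect the cells or slow rupture. To create a false difference, though, these would have to differ systematically between groups. Both get the same serum concentration, adjuvant, dosing and bleeds, and four animals per group will expose an odd individual serum. Any such effect should shift the baseline in both groups, so the expectation holds.

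The folded-protein group will show more agglutinated merozoites, often clustered around residual pigment, and fewer rings. The reduced, alkylated group will show more rings and only background clumping. Unruptured schizonts will be similarly scarce in both, declining further by 12 hours as stragglers burst. Clumps may be clearer at 6 hours, before the merozoites deteriorate, but the ring deficit will persist at 12 hours because trapped merozoites lose their ability to invade within minutes.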